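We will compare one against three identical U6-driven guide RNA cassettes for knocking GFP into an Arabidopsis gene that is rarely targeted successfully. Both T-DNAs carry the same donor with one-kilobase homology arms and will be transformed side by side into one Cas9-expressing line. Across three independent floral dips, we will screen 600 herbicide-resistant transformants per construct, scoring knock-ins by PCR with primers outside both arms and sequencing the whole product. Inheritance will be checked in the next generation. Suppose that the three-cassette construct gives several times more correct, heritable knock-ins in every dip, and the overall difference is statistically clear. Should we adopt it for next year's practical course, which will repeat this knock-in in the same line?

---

A sequenced product from primers outside both homology arms is strong evidence that GFP sits at the intended locus. Randomly integrated donor lacks those primer sites, so it should not give that product. Template switching during PCR, or an event confined to a patch of leaf, could produce an occasional misleading positive, but neither would behave as a correct allele passed to the offspring. Because your supposed advantage is in correct, heritable events, it holds up against those concerns.

The three identical cassettes deserve a thought, since direct repeats can recombine in bacteria or attract silencing in plants. Losing or silencing copies would, however, tend to erode the advantage over one cassette. If the triple construct wins severalfold anyway, whatever instability occurred is already included in its measured performance. You would not have proved that extra guide RNA caused the improvement, because construct length or arrangement might contribute, but your course needs the construct to work regardless of the explanation.

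Chance and batch effects matter when events are rare, as even 600 transformants may yield only a handful. Here, though, primary transformants from floral dipping are generally independent insertions, so position effects are averaged over many plants. The constructs are also compared side by side, the advantage appears in every dip, and the overall difference is statistically clear. The exact fold improvement may be imprecise, but one lucky batch would not explain its direction.

Finally, the result has to carry over to the class. A different guide, target or Cas9 background could change which step limits targeting, and so remove the benefit. You will be repeating the same knock-in in the same line, however, so you have tested the very use you intend, and your observed frequency will indicate what yield students can expect.

On those results, I would be confident that the three-cassette construct is the better choice. Adopt it for next year's practical.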